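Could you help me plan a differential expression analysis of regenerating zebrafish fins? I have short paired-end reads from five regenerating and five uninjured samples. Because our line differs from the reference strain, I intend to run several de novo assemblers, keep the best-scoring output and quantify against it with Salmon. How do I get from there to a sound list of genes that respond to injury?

Before quantifying anything, rank the assemblies under both RSEM-EVAL and TransRate, with one read set and one contig minimum, say 200 bases. Your counts all depend on the reference, and which assembly scores best depends largely on the score. In model animals, TransRate favors lean assemblies even if fragmented, and can prefer one with under half the full-length genes of a rival. RSEM-EVAL favors complete ones even if heavily duplicated, giving roughly the reverse order on average. Results are mixed across labs, so see whether either leader ranks poorly under the other score in your fins.

If so, count genes nearly spanned by a single contig, using rnaQUAST and the zebrafish annotation. Separately compare duplicated BUSCOs and TransRate's fraction of uncovered bases. For expression work, try the least redundant of the candidates with the best recovery. Should you try clustering it, use a copy and remeasure recovery and redundancy, without rejecting it merely for a worse RSEM-EVAL score.

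Then record both scores, quantify all ten samples against your chosen reference, and test regenerating against uninjured fins.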